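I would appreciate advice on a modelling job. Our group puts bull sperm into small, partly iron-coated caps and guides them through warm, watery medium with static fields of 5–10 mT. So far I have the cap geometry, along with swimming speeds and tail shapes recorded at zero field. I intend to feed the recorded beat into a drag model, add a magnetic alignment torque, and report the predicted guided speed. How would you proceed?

Multiply your zero-field speeds by about 1.6 for a first prediction, then replace that prediction with measurements in the working field.

Your model would freeze the very thing that probably changes. When the field resists the head's yaw, the flagellum appears to adopt a different waveform, gaining distance per beat at the same frequency. Replaying the old beat with less yaw yields only a few percent more speed, so your answer could be about 40% too low.

For each design, collect paired field-off and field-on recordings lasting three seconds at roughly 500 frames per second. Calculate speed from positions smoothed over 0.1 seconds, read frequency from tail curvature, and divide speed by frequency to see where the gain lies. Verify that it reverses in an individual swimmer and that unoccupied caps are not pulled along.

Treat 1.6 as a tentative value for caps around 20 µm, with little improvement between 5 and 10 mT. The waveform explanation has not been directly confirmed, so trace the guided tail shapes before modelling them.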